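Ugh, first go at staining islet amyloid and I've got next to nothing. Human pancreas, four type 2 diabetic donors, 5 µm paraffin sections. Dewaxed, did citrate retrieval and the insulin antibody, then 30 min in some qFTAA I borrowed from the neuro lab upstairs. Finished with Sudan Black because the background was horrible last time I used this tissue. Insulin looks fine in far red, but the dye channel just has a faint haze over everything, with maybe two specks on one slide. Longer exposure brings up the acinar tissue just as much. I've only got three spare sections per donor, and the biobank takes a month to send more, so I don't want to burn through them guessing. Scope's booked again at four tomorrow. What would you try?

My first suspect is Sudan Black dimming an already weak signal, as qFTAA favours mature, compact amyloid. The wrong filter or scant amyloid could also explain it. Before tomorrow's session:

1. Ask upstairs for two plaque-positive sections, their working concentration and some hFTAA, which detects more deposits.
2. Stain both controls with your qFTAA, adding Sudan Black to only one. If only that one is dim, drop the Sudan Black. If both are, check the dye and filters. You want excitation around 405 to 440 nm and emission around 480 to 520 nm, so a 488 laser is poor.
3. Soak the coverslip off one used slide in PBS, remove what Sudan Black you can with 70% ethanol and rehydrate. Restain with about 3 µM hFTAA in PBS for 30 minutes, rinse and mount in aqueous medium. Failing hFTAA, use 0.5% thioflavin S for five minutes, followed by 70% ethanol rinses.

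At four, view the controls first, then find islets by insulin and look between the cells and along capillaries. Check a few dozen, including insulin-poor ones, because deposits are patchy. Specks glowing in every channel are probably lipofuscin.

If the controls work but the pancreas stays blank, spend one spare per donor on Congo red. Email the biobank today about amyloid in their pathology reports, since some diabetic donors have very little.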